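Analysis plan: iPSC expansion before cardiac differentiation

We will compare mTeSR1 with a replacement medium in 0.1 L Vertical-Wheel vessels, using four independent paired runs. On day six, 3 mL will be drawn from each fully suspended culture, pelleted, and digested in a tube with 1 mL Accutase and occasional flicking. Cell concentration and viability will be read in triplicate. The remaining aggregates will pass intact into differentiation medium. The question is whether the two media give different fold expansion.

Counts can misrepresent growth after a medium change when aggregates are dissociated by stirring in enzyme inside the vessel. Many cells may then lyse, possibly from shear, while the survivors show good viability. Here, the counted cells are dissociated gently in a tube and the rest remain as aggregates. There is no stirred digestion whose recovery needs measuring, so the usual expansion analysis applies.

1. We will average the three viable counts for each vessel and divide by three to correct for concentrating 3 mL into 1 mL.
2. We will multiply that density by the culture volume just before sampling, then divide by viable cells seeded to obtain fold expansion.
3. Within each run, we will subtract log fold expansion in mTeSR1 from that in the replacement. The run is the unit of replication.
4. We will back-transform the mean difference and its 95% paired t interval to report an expansion ratio, with viability alongside.

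That ratio will be read directly as the difference in expansion over six days under this feeding schedule.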